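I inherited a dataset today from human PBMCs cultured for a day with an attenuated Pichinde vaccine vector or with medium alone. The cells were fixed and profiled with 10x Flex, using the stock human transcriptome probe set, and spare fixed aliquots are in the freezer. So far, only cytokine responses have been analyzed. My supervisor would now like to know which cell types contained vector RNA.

The usual move is to write off the old libraries and order custom oligos, which can waste usable data. Standard 10x 5′ libraries contain arenavirus RNA despite its missing poly(A) tail, so they only need realigning with vector genes added.

That rescue depends on oligo-dT priming, though, and ours are Flex libraries. They record only probed targets, and the human set has no Pichinde probes. Here the usual move is right. I'll order probes for vector genes and run the spare aliquots, including the medium controls.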